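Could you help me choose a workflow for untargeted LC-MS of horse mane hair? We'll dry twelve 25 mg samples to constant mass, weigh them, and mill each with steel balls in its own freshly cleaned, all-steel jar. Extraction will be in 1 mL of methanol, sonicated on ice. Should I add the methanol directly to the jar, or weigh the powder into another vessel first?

Carryover between horses is the usual concern, but a separate clean jar for each sample answers it.

Your first option does put solvent into a container that has just been used for grinding, which can add the container's own substances to an extract. For that to give a plastic background, the balls need a plastic wall to scratch. They have one in disposable milling tubes, where methanol then extracts contaminants that can suppress hair signals, and that is why powder is moved out of such tubes dry.

Your jars are entirely steel, so that source is absent, and moving the powder would cost you material and time. Add the 1 mL of methanol directly to the jar and sonicate on ice for an hour. Centrifuge the suspension until clear, take a fixed volume of supernatant, and normalize to the dry hair mass you loaded, with your ordinary procedural blanks alongside.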